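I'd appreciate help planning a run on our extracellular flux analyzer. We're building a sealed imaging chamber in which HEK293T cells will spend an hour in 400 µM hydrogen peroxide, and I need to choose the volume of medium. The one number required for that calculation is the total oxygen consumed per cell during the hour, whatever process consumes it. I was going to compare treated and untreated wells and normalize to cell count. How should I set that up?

Your planned measurement is the right one. Oxygen consumption becomes misleading under peroxide when it stands in for pyruvate dehydrogenase activity, because respiration can rise while DLAT oxidation inhibits that enzyme. Labs differ on that response, and someone studying the enzyme should check it with a direct assay. Your calculation needs only total oxygen use, so the ordinary procedure applies.

1. Seed an even monolayer at the density you will use in the chamber. Prepare several wells per condition and leave some without cells. Coat the plate, since HEK293T cells detach easily.

2. Hydrate the sensor cartridge overnight and calibrate it on the day of the run.

3. Change to warm assay medium with the same glucose, glutamine and pyruvate concentrations as the chamber medium. Fuel supply affects respiration, and pyruvate also scavenges peroxide.

4. Record at least three stable baseline readings. Inject freshly diluted peroxide to 400 µM, give the controls medium alone, and keep measuring for the full hour.

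5. Give the cell-free wells matching injections and use them for background correction. Keep nonmitochondrial consumption in the total, since it also draws on the chamber's supply.

6. Inspect the monolayers, count the cells, and integrate the rate over the hour to obtain oxygen used per cell. Repeat with independent cultures on other days.

7. Multiply that value by the number of cells in the chamber. Divide by the difference between the starting dissolved oxygen concentration and the lowest concentration you can accept. The result is your minimum volume.

Go ahead with the analyzer alone, and size the chamber for whichever condition uses more oxygen, with a margin for variation between runs.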